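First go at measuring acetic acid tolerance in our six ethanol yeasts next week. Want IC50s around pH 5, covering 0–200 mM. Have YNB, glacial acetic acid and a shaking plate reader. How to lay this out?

Use one 96-well plate per run, with six strains in rows B to G and 0, 20, 40, 60, 80, 100, 125, 150, 175 and 200 mM in columns 2 to 11. Fill the perimeter with sterile medium for blanks, and repeat on three days, shuffling rows.

Make YNB with 2% glucose and 50 mM citrate, with and without 200 mM acetic acid (11.4 mL/L). Adjust both to pH 5.0 with KOH, filter, and blend them so the pH stays matched.

Inoculate 200 µL at OD600 0.05 from exponential precultures, seal, and read every 15 minutes for 48 to 72 hours at 30 °C with shaking.

Fit relative growth rate to a four-parameter logistic, recording lag separately. If tolerant strains never reach 50% inhibition, extend to 400 mM or rerun all six at pH 4.5.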